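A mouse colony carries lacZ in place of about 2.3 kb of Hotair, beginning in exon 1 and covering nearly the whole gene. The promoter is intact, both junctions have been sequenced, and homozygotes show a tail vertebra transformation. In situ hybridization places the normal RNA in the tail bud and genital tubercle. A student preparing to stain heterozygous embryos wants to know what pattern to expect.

The prediction follows from what produces each observation.

1. The skeletal phenotype requires disruption of the locus. It needs no β-galactosidase, so it cannot validate the reporter.
2. The in situ signal comes from the unedited gene.
3. Blue color requires the edited gene to be transcribed, processed and translated. Schematically, signal = transcription × processing × translation × detection, and any zero abolishes it.
4. Keeping the promoter guarantees neither of the first two factors, because exon 1 and intron 1 might contribute to them. That mechanism remains untested.

The prediction must therefore come from this allele's own record. Near-complete Hotair replacement fails to report, and the faithful pattern belongs to the exon 2 allele. **Expect little or no specific staining.** Evidence from this single locus gives no failure rate for other genes.

To check, stain about five heterozygotes near embryonic day 12.5 for up to 24 hours, beside wild-type littermates and a proven lacZ line. If only the proven line stains while stage-matched wild types contain the RNA, map expression by hybridization or an exon 2 allele. Keep the deletion for phenotyping.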